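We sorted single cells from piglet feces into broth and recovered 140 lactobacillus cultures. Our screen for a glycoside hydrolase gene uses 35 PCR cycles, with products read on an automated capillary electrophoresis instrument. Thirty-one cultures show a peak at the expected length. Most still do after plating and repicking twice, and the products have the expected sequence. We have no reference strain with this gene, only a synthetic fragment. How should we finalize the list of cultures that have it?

Base the list on gene copies per genome. Your capillary peak is an endpoint PCR result, just like a gel band, and 35 cycles can reveal template thousands to millions of times scarcer than a carrier would supply. Such traces can survive repeated colony picking. Sequencing the product identifies the template without establishing whose it is.

1. Prepare DNA from the earliest purified stock of each positive culture.
2. Set up replicate qPCRs for the hydrolase gene and a single-copy chromosomal gene, using equal DNA inputs and reference primers that suit your species. Include a noncarrier and an extraction blank.
3. Run dilution series of your quantified fragment and a quantified reference-gene standard. Inspect the melting curves. For each assay, fit Cq = slope × log10(copies) + intercept. The amplification factor, 10^(−1/slope), should be close to 2.
4. Convert each result using copies = 10^((Cq − intercept)/slope), and divide target copies by reference copies.
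5. Plot the ratios on a log scale and look for clusters. This is the deciding step. About one copy per reference copy supports carriage, and plasmids may give more. Record about 0.001 or less as a trace signal. For intermediate ratios, test several individual colonies for mixture or gene loss.
6. Measure again across about five passages. Stable carriers keep their level, while traces wander far below it or disappear.
7. Sequence whole genomes from each cluster and from ambiguous cultures. Expect recognizable flanking sequence and depth similar to or above the chromosome's. Search the raw reads too, since assemblies can drop plasmids.

The evidence behind these boundaries is narrow, so use your genomes to check them. A low ratio also cannot tell you whether the source is extracellular DNA, rare carrier cells, or laboratory contamination.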